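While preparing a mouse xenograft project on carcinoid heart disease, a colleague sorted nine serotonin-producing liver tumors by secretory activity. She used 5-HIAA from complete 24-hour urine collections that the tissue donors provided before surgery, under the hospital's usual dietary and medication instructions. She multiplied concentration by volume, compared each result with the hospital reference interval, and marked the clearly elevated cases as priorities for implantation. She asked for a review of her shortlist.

Urinary 5-HIAA arises when monoamine oxidase and aldehyde dehydrogenase break down serotonin and the kidneys excrete the product. In people this is the dominant route, so daily excretion is an established indicator of overproduction.

Trouble can arise when the urine comes from tumor-bearing mice, whose 5-HIAA may remain near control levels even as their valves change. These collections came from the human donors. Her marker is therefore appropriate, and there is no reason to replace it.

Her calculation is also correct: concentration in mg/L multiplied by liters collected gives mg per 24 hours, which she can read against the hospital's interval. She should record tumor burden, kidney function and treatment beside each value, as usual, because all three influence excretion. The shortlist can go forward.

Confirming secretion in the recipient mice will be a separate decision. Reports on mouse markers conflict, so at that stage she should pilot both urinary serotonin and 5-HIAA, each normalized to creatinine, against shams.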